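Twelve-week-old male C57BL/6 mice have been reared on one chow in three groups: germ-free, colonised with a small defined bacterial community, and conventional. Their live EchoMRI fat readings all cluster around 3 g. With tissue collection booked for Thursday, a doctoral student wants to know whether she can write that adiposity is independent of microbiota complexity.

Writing "equally fat" could conceal leaner germ-free mice. Each reading arises as

scanned fat = real fat + caecal contents mistaken for fat.

Her groups should have caeca near 3, 1.5 and 0.5 g respectively, so the room for error follows the very variable she is studying. The false portion of a germ-free reading might be slight or approach half. A displayed 3 g could thus mean nearly 3 g or little more than 1.5 g. That scale is rough, lacking confirmation by chemical analysis.

One equation cannot yield two unknowns. Caecum-free body weight supplies neither, and scanning after caecum removal adds a third, an artefact that can push conventional values upward.

She must therefore weigh fat directly as her main endpoint. On Thursday she should record body weight, take out and weigh each full caecum, and pass the coded carcass to someone unaware of group or caecal size. That person weighs interscapular brown, inguinal white and visceral white fat using identical landmarks throughout.

She then fits depot grams = intercept + group effect + slope × live lean mass. Graphing scans against depot totals by group lets her check for inflated germ-free readings.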